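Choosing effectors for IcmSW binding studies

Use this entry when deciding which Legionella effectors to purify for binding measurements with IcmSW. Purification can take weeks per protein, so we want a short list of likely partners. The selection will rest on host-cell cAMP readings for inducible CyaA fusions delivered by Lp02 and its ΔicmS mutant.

1. Induce in early exponential phase and harvest both strains in late exponential phase. Stationary ΔicmS cells lose DotL while wild type keeps it, so later harvests, even matched ones, can shortlist independent effectors.
2. Confirm matching fusion levels, since poor expression mimics poor export.
3. Divide mutant by wild-type cAMP after subtracting secretion-deficient background from each, to put candidates on one scale.
4. Include adaptor-independent RalF to reveal general export defects. If it scores low, check DotL, viability and the strain.
5. When RalF is near one, purify the candidates scoring far below it.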